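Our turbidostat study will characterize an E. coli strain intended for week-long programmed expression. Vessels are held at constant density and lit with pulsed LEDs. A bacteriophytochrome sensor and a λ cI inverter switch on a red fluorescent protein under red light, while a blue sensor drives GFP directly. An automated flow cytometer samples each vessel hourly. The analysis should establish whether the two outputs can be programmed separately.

The analysis will be organized around the unmeasured repressor. An inverter produces the most cI when its output is off, and cI can reduce expression from circuits with no intended connection to it. A model based only on reporter load could therefore predict the wrong direction.

1. Prediction. We will assign expected levels to all intermediate regulators for every light program. Programs without red should have high cI and, provisionally, low GFP.

2. Construct review. We will confirm that there is only one source of cI. Two inverters would share a pool, making strong expression of either output require both colors.

3. Sampling. Both reporters will be measured at steady state across crossed red and blue doses, including zero. Dose equals peak intensity multiplied by the fraction of time lit. We will include red doses around and below 1–2 µW/cm², where the response may already be half-maximal. Blue-only vessels will reveal any activation of the red sensor by strong blue.

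4. Main statistic. Mean GFP per cell, less autofluorescence, replaces fluorescence per OD, with cell size checked for shifts. At each fixed inducing blue dose, R is GFP under saturating red divided by GFP without red. We will read R above one as suggesting repressor-associated suppression and R below one as suggesting burden. R near one cannot separate independence from cancellation.

5. Attribution. Parallel vessels will carry the red sensor without its inverter. Disappearance of GFP's red dependence will implicate the inverter. This comparison is not matched for load, since the response reverses and maximal output can be roughly sevenfold smaller.

6. Exploratory controls. Deleting only the red reporter should leave suppression intact and remove that reporter's burden. A binding-defective cI would test the need for DNA binding. Neither check has been validated.

Existing evidence is confined to one strain, and not every pairing is affected. We will estimate the effect from independent vessels and leave its mechanism open.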